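One setting for everyone favours whoever it happens to suit. Take pectate lyases, enzymes that soften plant tissue. Some prefer acid and others alkali, so when you inject them into leaves in a single buffer, a powerful one can look almost dead.

Or take indole, which shields certain bacteria from an antibiotic. A mutant can seem unprotected at the normal strain's dose yet be protected at another, possibly because its balance of defence and stress has shifted. Both tests mistake a mismatch for an inability.

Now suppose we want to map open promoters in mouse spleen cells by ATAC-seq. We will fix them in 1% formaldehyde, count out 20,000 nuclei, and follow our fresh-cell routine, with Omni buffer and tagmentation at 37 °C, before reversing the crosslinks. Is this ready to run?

We have changed the material and kept its predecessor's conditions, which risks underrating it. Fixed nuclei are our mutant, and temperature is our dose, so we might write off weak promoters needlessly.

Analogy can't tell us which way to turn the dial. In human lymphoblastoid nuclei, 55 °C raises enrichment at transcription start sites about 1.5-fold after fixation, but lowers it without fixation. For spleen, that is only a lead. So first tagment fixed aliquots for 30 minutes at each temperature. Adopt 55 °C if the promoter gain justifies the likely extra mitochondrial reads and slight loss of enhancer coverage.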